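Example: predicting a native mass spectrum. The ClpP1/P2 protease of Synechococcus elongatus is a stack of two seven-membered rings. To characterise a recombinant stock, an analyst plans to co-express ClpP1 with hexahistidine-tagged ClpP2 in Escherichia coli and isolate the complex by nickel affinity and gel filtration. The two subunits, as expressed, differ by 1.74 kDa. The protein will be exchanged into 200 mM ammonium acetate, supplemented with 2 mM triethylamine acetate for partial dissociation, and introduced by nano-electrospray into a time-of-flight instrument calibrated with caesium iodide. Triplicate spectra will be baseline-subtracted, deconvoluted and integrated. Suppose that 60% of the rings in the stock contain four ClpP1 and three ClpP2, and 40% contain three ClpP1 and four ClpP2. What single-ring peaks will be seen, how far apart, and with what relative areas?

The straightforward prediction is two single-ring species. Exchanging one ClpP1 for one ClpP2 converts one composition into the other, so their masses differ by 1.74 kDa, and their areas should follow their abundances.

This would fail if the peaks overlapped, or if one ring were released or detected much more efficiently than the other. With subunits of roughly 22–25 kDa, a ring weighs roughly 160–170 kDa. At a charge of about 25, the two species are separated by about 70 m/z units, while successive charge states lie roughly 260 units apart. A well-desalted sample will therefore give resolved doublets on a time-of-flight instrument.

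Unequal response matters most when complexes differ substantially in size or surface character. These rings have six of their seven subunits in common and differ in mass by about 1%, so they should ionise, transmit and register almost identically. They also present largely the same stacking surface, giving little reason for mild dissociation to release one strongly in preference to the other.

The straightforward prediction holds. After deconvolution, there will be two single-ring peaks 1.74 kDa apart, corresponding to (ClpP1)₄(ClpP2)₃ and (ClpP1)₃(ClpP2)₄, with areas of about 60% and 40%, respectively, summed over charge states. The ring with four copies of the heavier subunit will lie at the higher mass.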